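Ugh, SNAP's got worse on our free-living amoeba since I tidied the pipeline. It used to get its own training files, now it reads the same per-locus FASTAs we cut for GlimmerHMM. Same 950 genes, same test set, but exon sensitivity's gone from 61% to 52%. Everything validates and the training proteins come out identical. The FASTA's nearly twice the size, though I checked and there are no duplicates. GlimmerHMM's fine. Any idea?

My bet is the extra flanking sequence. With the same genes and no duplicates, a file twice the size suggests the GlimmerHMM records have longer flanks, and a length that suits GlimmerHMM can cost SNAP this much exon accuracy. SNAP learns its intergenic model from whatever isn't annotated, so longer flanks may shift that model's composition or, in a compact amoeba genome, add coding sequence from neighbouring genes. The exact cause is uncertain. Validation and protein checks only cover the annotated genes, and GlimmerHMM's input hasn't changed.

To confirm, compare the sequence before the start and after the stop in a few old and new records, then overlap the added stretches with your full annotation or run BLASTX on them. Try trimming even if you find no genes there.

Give SNAP its own export again, using the old flank length. If that's lost, start with 250 bases in both fathom -categorize and fathom -export, then rerun forge and hmm-assembler.pl in a clean directory. That trims the flanks for you, so the shared FASTAs can stay. Getting back to about 61% on the same test set settles it. To tune further, compare 250, 500 and 1,000 bases on genes kept apart from the training and test sets, and keep flank length as a separate setting for each program.

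If trimming doesn't help, check whether the two sets came from differently masked assemblies, since repeats in introns and flanks also affect training. Failing that, rerun the old export through the new pipeline to see whether a setting changed during the tidy.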